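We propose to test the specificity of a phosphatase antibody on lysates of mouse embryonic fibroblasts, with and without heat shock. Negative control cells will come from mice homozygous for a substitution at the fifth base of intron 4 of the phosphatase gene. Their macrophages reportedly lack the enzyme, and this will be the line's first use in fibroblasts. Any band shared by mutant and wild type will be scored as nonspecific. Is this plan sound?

The scoring rule is premature, because a shared band could be the phosphatase itself. Although many splice mutants are effectively null, a mouse GCN2 donor mutant reported blank in macrophages retains protein in fibroblasts, and this allele might too.

We will first blot untreated and heat-shocked mutant fibroblasts beside wild-type dilutions and validated null fibroblasts, detecting total phosphatase through an epitope outside any skipped exons. A band in every genotype will prompt another antibody. If only wild type shows it, we will keep the mutant and state our detection limit. If the mutant has a band missing from the null, we will use a validated deletion instead.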